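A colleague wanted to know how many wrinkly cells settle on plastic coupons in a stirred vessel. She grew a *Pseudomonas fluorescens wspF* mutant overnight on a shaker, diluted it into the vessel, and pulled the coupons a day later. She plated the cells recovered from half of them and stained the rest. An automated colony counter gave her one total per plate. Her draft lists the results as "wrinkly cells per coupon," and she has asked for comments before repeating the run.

Score smooth and wrinkly colonies separately, both in the culture entering the vessel and in the coupon harvest. The counter's total hides the difference. Excess matrix is costly, so smooth variants, probably carrying suppressor mutations, can spread within a single shaken overnight. Growth on a surface does not reliably exclude them. If a third of the colonies are smooth, the draft overstates wrinkly colony-forming units (CFU) by half.

The repeat should run as follows.

1. Found at least three cultures from separate wrinkly colonies, with no extra liquid passages.
2. Break up aggregates so that pipetting does not favor free smooth cells. Try 10 seconds of sonication at 30% amplitude, adjusting for clumps and viability.
3. Plate each inoculum, dilute it 1:100 into its own vessel, and run for 24 hours at 28°C.
4. Vortex a coupon in a known volume and plate dilutions. Classify colonies by eye beside ancestral colonies of equal age. Check dispersal again, because a wrinkly clump counts only once.
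5. For each type, calculate CFU per coupon as colonies × dilution factor × recovery volume / plated volume. Report total CFU, wrinkly CFU, and smooth / (smooth + wrinkly) for each replicate, alongside its inoculum fraction.
6. Stain a second coupon in 0.1% crystal violet for 15 minutes, wash three times, elute in 95% ethanol, and read at 590 nm.
7. Restreak smooth colonies to confirm that they stay smooth. If their origin matters, sequence *wspF*. Suppressors keep the original mutation, while revertants and ancestral contaminants lack it.

Neither the stain nor the wrinkly count shows what a pure culture would do, since the types may compete or attach together. Evidence on the size of the smooth minority is narrow and comes from beads, so her own plates must supply the figure for coupons.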